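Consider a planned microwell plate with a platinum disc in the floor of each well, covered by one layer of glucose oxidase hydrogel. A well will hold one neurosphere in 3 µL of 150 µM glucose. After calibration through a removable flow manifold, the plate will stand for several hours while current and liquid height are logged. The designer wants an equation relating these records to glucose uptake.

The enzyme converts glucose and releases peroxide, which the platinum detects. Without flow, escaped peroxide remains and adds current, so expect direct calibration to read high. As some setups are scarcely affected, first check tissue-free wells with enzyme-free coated discs.

For substantial interference, assume thorough mixing and constant first-order rates. The amounts of glucose, N, and peroxide, P, obey

dN/dt = −k·N and dP/dt = b·N − kP·P.

Here k = kE + kS combines enzyme and tissue consumption, b describes peroxide escape, and kP describes clearance.

A linear sensor with sensitivities S and SP gives background-subtracted current I = (S·N + SP·P)/V, where evaporation makes V = V0 − E·t. Solving yields

I·V/V0 = a·exp(−kP·t) + c·exp(−k·t).

The terms are interchangeable, so calling the faster rate k is a starting guess. Discard complex-rate fits.

Collecting half the peroxide, at two electrons apiece, gives kE ≈ S/(F·V0), where F is Faraday's constant. Estimated uptake from initial concentration C0 is then (k − kE)·C0·V0·exp(−k·t). Accept it if glucose assays of harvested wells agree, and use those assays if they do not.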